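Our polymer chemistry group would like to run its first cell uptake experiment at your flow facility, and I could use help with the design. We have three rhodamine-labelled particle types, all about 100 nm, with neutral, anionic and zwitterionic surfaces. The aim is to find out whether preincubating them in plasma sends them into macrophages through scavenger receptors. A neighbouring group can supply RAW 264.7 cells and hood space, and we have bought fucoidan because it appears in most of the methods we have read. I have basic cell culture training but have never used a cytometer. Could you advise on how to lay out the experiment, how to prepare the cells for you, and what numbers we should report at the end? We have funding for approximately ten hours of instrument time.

I'd run one pilot and three independent experiments, at two instrument hours each, leaving two hours for training and mishaps.

1. Test each particle with and without plasma, and with and without fucoidan, in duplicate (24 wells). Add untreated cells, fucoidan alone, single-colour controls, 4 °C binding controls, and fluorescent AcLDL with and without fucoidan to prove blocking works.
2. Seed 150,000 cells per well in 24-well plates the day before.
3. Incubate particles in plasma for one hour at 37 °C, pellet and wash, treating bare particles identically. Check for aggregation and free dye.
4. Pretreat cells with fucoidan for 30 minutes in serum-free medium, then add particles for two hours without removing it. Pilot 10, 30 and 100 µg/mL particles, and 100, 500 and 2,500 µg/mL fucoidan, since blocking may need saturation.
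5. Wash three times with cold PBS, scrape gently and resuspend in 300 µL PBS with 1% BSA and 2 mM EDTA. Bring them filtered, dark and on ice, with DAPI for viability.
6. Collect 10,000 live single cells per sample, ideally with 561 nm excitation.

Report background-subtracted median fluorescence and fucoidan/vehicle ratios for bare and coated particles, as mean and SD across days. Compare within each particle type unless you correct for brightness.

If fucoidan removes a plasma-induced increase, scavenger receptors are likely involved. High doses can also raise uptake of some bare polymer particles, so check yours: if bare uptake rises while coated stays flat, blockade may be masked. Fucoidan isn't specific, so confirm with an SR-A1 antibody or siRNA.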